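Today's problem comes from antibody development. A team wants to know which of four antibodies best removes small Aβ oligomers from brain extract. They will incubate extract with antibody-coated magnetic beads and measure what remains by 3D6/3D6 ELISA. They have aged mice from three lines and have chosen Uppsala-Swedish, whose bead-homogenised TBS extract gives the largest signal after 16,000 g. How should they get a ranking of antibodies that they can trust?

Begin with what is in the tube, because each antibody will be scored against whatever supplies most of the signal.

Uppsala-Swedish Aβ aggregates rapidly and forms diffuse plaques. Homogenisation probably breaks these into pieces too small to pellet at 16,000 g. Dense cores, like those in Arctic-Swedish and Swedish-only mice, mostly go down. So the line with the least total Aβ can give the brightest wells while being poorest in small oligomers. At 100,000 g the large pieces sediment, and that line can drop to last place. An antibody that clears this team's extract might simply be good at binding plaque fragments.

Here is what they should do. First, fix one preparation for all three lines, such as bead homogenisation at 1:5 in TBS, followed by an hour at 16,000 g and 4 °C.

Second, split each supernatant, spin one part at 100,000 g, and assay both in dilution series. Call the concentrations C16 and C100. The sedimentable share is 1 − C100/C16. If that share is high, even perfect removal of small oligomers would barely move the original reading.

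Third, choose tissue using the fraction that fits the question, which here is the 100,000 g supernatant. Expect the dense-plaque lines to do better, and rank them by volume multiplied by the dilution factor that reaches the target signal.

Fourth, run the depletion on that fraction alongside control beads. Test every antibody directly, since tissue staining may not predict binding in extracts.

If they also want to test binding to large aggregates, they can keep the 16,000 g extract and treat it as a suspension. That means mixing during dispensing, avoiding further clarification, comparing first and last aliquots, and checking signal after freezing.

Remember that the evidence covers few lines at one age, and the plaque origin is unproven. Their own paired spins must settle the choice.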